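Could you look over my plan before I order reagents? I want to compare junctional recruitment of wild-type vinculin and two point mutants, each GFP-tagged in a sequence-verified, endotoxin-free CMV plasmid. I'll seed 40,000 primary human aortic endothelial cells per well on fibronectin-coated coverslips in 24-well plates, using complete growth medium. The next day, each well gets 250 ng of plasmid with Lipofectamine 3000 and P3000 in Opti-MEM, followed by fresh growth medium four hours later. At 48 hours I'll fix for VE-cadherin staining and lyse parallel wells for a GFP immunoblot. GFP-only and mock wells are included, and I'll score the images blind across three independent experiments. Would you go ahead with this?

The comparison is well controlled, but the delivery step worries me. Plasmid lipofection works best in rapidly dividing, immortalized lines that tolerate cytoplasmic DNA. Primary aortic endothelial cells usually transfect poorly, and they retain DNA sensing that can trigger interferon responses, inflammatory activation and death. Endotoxin-free preparations don't prevent that, because the DNA itself is the stimulus. Your cells will also be approaching confluence, when fewer divisions give the plasmid fewer chances to enter the nucleus.

The likely risk is a few very bright cells in a stressed, patchy monolayer. That matters especially for vinculin, whose recruitment depends on junctional tension and intact neighbors. Activation could shift recruitment for all three constructs, while a large cytoplasmic pool could hide a real mutant defect. Your mock and GFP-only wells might reveal the damage, but couldn't restore the comparison, and the immunoblot would average over mostly untransfected cells. Some endothelial lots do transfect acceptably, so failure isn't certain, though I wouldn't base an order on yours being one of them.

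The rest holds up. Fibronectin will promote focal adhesions, but VE-cadherin staining lets you identify the junctional pool. Endogenous vinculin will compete with your constructs, yet recruitment against that shared background is still a fair question. The tag is common to all three proteins, and blind scoring over independent experiments is appropriate.

I would hold off on the Lipofectamine and move the three fusions and GFP control into a lentiviral vector, where the roughly 4 kb fusion fits comfortably. Titrate each virus on your cells to similar, modest GFP intensity, then replate the transduced cells on coverslips and let them form a continuous monolayer before fixing. Cloning and packaging will cost a few weeks, after which your staining, immunoblot and scoring can proceed as planned.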